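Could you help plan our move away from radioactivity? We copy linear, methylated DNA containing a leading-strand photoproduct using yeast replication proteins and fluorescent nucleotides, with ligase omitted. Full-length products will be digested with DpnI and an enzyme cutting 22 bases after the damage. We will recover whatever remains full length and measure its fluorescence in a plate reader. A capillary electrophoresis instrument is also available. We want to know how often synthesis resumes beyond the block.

First, spread three different enzyme sites from 22 to about 85 bases downstream. Lagging-strand daughters can withstand the nearest cut and would add to your fluorescence, while genuine restart gaps can span all three.

Digest with successively more enzymes, recover full-length survivors, and size their strands by denaturing capillary electrophoresis. Adopt the narrowest window giving stalled and restart peaks without Okazaki fragments. A distant downstream cut cannot substitute, because both daughter types are duplex there. Support for this spacing is only qualitative, so let your traces decide, and report recovery as a minimum.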